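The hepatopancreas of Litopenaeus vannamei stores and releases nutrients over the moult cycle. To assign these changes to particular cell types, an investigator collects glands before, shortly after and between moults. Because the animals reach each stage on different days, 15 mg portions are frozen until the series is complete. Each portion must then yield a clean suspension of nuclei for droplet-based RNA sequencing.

Such portions should be processed without detergent. Freezing and thawing in buffer perform the lysis, and the Tween-20 in conventional recipes can go on to degrade the liberated nuclei until they are unusable.

Let each portion thaw in 1 mL of salt-Tris buffer on ice. Limit disruption to about two minutes, divided equally between fine mincing and pipetting. With no further incubation, remove channel-blocking debris through successive 40 µm and 20 µm strainers, then wash. These timings are working values, so first verify nuclear integrity under the microscope using an expendable portion.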